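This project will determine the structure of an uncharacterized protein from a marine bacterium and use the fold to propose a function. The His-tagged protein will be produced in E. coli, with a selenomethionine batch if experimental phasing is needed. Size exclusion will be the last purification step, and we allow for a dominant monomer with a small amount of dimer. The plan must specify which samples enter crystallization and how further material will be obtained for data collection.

We will screen monomer and dimer separately, straight off the column, and will use aged protein only after a small sample has matched fresh material. Phasing and functional assignment both depend on obtaining crystals, and the customary choice of the main peak could prevent that. There is a reported case of a His-tagged bacterial protein that crystallizes solely from its minor dimer pool. Storage at 4 °C enlarges that pool while eroding the ability to crystallize. We will find out which form of our protein works without presuming that it is the dimer.

First, we will pool each peak on its own, however small it is. Second, we will concentrate both pools and set identical screens at once. Our starting target will be 15–20 mg/mL, a range borrowed from that case and subject to solubility. Every drop will be recorded with its pool, concentration and time since separation, and hits will be scored by pool.

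Third, surplus protein will be flash-frozen in liquid nitrogen. Frozen stock will count as a usable reserve once a thawed aliquot has crystallized. We adopt this handling as a practical default, with no claim that it is optimal. Any selenomethionine batch will be treated the same way.

Fourth, if a reproducible hit requires dimer and the yield is limiting, we will run a pilot. Fresh dimer will go into replicate drops. A small unseparated or monomer portion of the same preparation will spend three days at 4 °C and then return to the column. Its dimer will be set immediately, with condition and concentration unchanged. We will judge the outcome by crystal growth, because a clean dimer peak does not rule out storage damage.

Equal performance will justify trying a larger aged portion. Poorer performance will mean that the data collection crystals come from a new preparation.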